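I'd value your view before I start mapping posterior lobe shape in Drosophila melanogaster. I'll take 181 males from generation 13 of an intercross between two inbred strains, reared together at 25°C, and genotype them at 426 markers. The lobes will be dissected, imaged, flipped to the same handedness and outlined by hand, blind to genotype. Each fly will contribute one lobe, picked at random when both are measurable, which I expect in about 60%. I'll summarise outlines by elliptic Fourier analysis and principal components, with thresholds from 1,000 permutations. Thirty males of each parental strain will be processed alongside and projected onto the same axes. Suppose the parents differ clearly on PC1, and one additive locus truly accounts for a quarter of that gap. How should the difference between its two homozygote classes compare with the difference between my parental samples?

Let's put the parental gap on the board as D. Each parent is homozygous, so swapping both alleles at our locus moves PC1 by D/4, with heterozygotes halfway between. Because we project everyone onto the same axes, both differences are in the same units, provided we normalize all outlines identically.

Could the choice of lobe distort that? Left and right share a genotype, we mirror them, and we choose randomly when both are usable. Asymmetry and tracing error therefore add scatter without shifting the expected genotype difference. For the 40% with one usable lobe, bias would require damage to depend strongly on shape, or a substantial side difference tied to genotype. Nothing here suggests either, and the parents undergo the same handling.

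What about sampling? For an autosomal locus near equal allele frequencies, we expect roughly 45 males per homozygote class, giving a standard error of about 0.2 within-class standard deviations. Drift may make the classes less even, and the parental gap has its own error. If we only notice the locus because it barely clears the threshold, its estimate will tend to be inflated, but that matters little for a strong peak. With 426 markers, we should lose little of the effect between marker and locus.

So we should expect the homozygote classes to differ by about a quarter of the parental difference, in the direction of their respective parents, or about an eighth per allele. We can proceed with one lobe per fly and report the ratio with a bootstrap interval.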